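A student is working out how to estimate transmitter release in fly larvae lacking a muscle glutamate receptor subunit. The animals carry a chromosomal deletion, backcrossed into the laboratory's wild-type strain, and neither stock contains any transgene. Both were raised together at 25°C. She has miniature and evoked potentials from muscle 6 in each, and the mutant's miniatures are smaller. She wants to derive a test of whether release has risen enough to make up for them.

Compare the mutant directly with its matched wild type. An evoked potential is approximately quantal size times the number of quanta, so each junction's quantal content is mean evoked amplitude divided by mean miniature amplitude. If m and q are the mutant-to-wild-type ratios of size and content, the evoked ratio is mq. Full compensation therefore means q ≈ 1/m.

A muscle Gal4 driver would require its own baseline, since it can shrink quanta and raise release, and rearing near 30°C could limit compensation. These larvae are driverless and grew at 25°C, so the ordinary comparison stands.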